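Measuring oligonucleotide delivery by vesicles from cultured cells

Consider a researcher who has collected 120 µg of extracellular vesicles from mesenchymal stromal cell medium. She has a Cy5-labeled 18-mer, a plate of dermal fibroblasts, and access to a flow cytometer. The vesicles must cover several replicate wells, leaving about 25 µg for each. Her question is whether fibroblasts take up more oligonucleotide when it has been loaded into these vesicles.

Add the whole loading mixture to the cells, and compare it with free oligo at the same final concentration. Removing unloaded oligo by ultracentrifugation seems tidier, but at this scale one spin can eliminate almost all vesicle-associated signal. Poor vesicle recovery is the likely cause, although cargo may also escape. Either makes a working carrier appear inactive.

1. For each well, combine 25 µg of vesicles with 1 nmol of oligo in 20 µL of DMEM or Opti-MEM. The small volume keeps the oligo concentrated, which favors loading.
2. Freeze in liquid nitrogen, hold at −80 °C for 10 minutes, thaw at 25 °C, and shake at 700 rpm for 10 minutes. Complete three cycles.
3. Transfer everything, unspun, to about 100,000 cells in a final 250 µL of medium with vesicle-depleted serum.
4. Give control wells the same buffer and 1 nmol of oligo, making both conditions 4 µM. Match the total input, since most oligo probably remains free. Include untreated cells and a lipofection positive control.
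5. Incubate for 4 hours, wash the cells, and run flow cytometry.
6. Subtract the fluorescence of free-oligo wells from that of vesicle wells, and also report the percentage of positive cells.

Delivery may be modest, so titrate the vesicle dose if the difference is small. An excess does not establish encapsulation or entry into the cytosol.

Check loading by capturing a parallel prep on 4 µm aldehyde/sulfate latex beads and washing at low speed. Oligo alone should leave the beads dark. Evidence for the spin loss comes from one laboratory, so test any proposed cleanup by comparing bead fluorescence before and after it. Bead positivity is not proportional to recovery, but vesicle-marker staining helps distinguish lost vesicles from lost cargo.

If free oligo enters cells readily, or the loaded dose must be known, scale up, purify, and verify recovery.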